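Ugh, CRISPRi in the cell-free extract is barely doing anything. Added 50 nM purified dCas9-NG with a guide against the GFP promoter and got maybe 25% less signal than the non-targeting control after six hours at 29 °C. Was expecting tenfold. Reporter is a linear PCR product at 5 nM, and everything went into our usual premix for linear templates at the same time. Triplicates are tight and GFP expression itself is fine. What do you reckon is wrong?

My best bet is that the reporter gets a head start. RNA polymerase begins transcribing immediately, while dCas9 still has to load its guide and find the promoter, and the early mRNA keeps making GFP. Check what protects linear DNA in your premix, too. If it's Chi-site DNA or another decoy, typically present at micromolar levels, that could be the main cause, because dCas9-NG samples PAMs all over it and searches much more slowly. Unloaded protein can also get tied up by extract RNA.

Preload the protein at about 1 µM with a 1.5-fold excess of guide for 10 minutes at room temperature. Incubate that with the reporter for 30 minutes at 37 °C in buffer containing 5 mM magnesium, then add the premix last. If you use decoy DNA, try replacing it with GamS protein at around 3.5 µM.

To separate the causes in one run, compare your current setup, preloaded complex added with everything else, and complex prebound to the reporter, each with its own non-targeting control. Repeat with GamS if applicable, and read fluorescence every 10 minutes. Rescue by preloading points to guide loading, rescue only by prebinding points to slow target search, and rescue by GamS implicates the decoy. Compare slopes, since endpoints hide late repression.

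If prebinding doesn't help, suspect a weak target site or inactive complex. A gel shift on a short promoter fragment in clean buffer will show whether it binds. If it doesn't, check guide integrity and test the protein with a proven guide. If it does, try 100 to 200 nM complex and a guide overlapping the −35 or −10 box, or one pairing with the non-template strand early in the gene. Choose an NGG site where possible, so you can fall back on ordinary dCas9, which usually binds those better.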